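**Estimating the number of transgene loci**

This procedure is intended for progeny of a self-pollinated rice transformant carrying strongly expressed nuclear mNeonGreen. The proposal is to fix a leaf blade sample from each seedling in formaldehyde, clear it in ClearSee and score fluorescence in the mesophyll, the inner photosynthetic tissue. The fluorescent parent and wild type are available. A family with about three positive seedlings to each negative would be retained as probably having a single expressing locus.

In fixed, ClearSee-treated rice mesophyll, nuclear mNeonGreen is barely detectable even when well expressed, showing weakly and only at cut edges. Carriers would be counted as negatives, so a single-locus family could be rejected, or a two-locus family could appear to fit three to one.

1. Keep the samples alive. Neither overnight fixation nor scraping before fixation preserves this reporter well enough for scoring.
2. Scrape the upper side of a 4 cm segment two or three times with a razor blade, because the intact surface scatters light.
3. Mount it in phosphate-buffered saline with the scraped side facing the objective, so that you look directly into the exposed tissue.
4. Confirm that intact mesophyll remains, and resample if necessary. Scraping removes some of these cells, and a stripped patch says nothing about genotype.
5. View the parent and wild type with the same preparation, depth and settings, to distinguish nuclei from autofluorescent structures.
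6. Test the live counts against 3:1 for one locus and 15:1 for two unlinked loci. Retain families that fit the first ratio and reject the second.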